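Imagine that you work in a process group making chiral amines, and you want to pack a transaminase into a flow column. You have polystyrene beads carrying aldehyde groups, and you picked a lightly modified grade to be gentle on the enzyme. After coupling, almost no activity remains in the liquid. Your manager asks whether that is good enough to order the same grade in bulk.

Don't order yet. You know that the enzyme left the solution, but you don't know that it still works. Polystyrene is hydrophobic and adsorbs protein without any help from aldehydes. On lignin, another hydrophobic carrier, sparse groups can cost most of the attainable activity, probably because the uncovered surface does more harm than additional bonds do. Whether your resin behaves likewise is uncertain, so test it.

Get a heavily modified grade, around 1.5 mmol/g, and load both grades with 5 mg of protein per gram for the same time. Wash them and assay the beads themselves. Activity per gram of solid is the number that decides your purchase.

Alongside these, treat some beads with sodium borohydride to remove the aldehydes, rinse them, and then offer enzyme. Whatever sticks is held noncovalently. If a lot sticks, and your coupled enzyme has only a small fraction of its free specific activity, cover the backbone with something hydrophilic, such as polyethyleneimine. Cutting the aldehydes further would probably just uncover more polystyrene.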